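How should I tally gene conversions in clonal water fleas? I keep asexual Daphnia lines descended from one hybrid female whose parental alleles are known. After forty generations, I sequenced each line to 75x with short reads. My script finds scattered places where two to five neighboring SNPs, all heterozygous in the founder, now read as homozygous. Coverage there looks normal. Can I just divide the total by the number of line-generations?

First set aside every run with fewer than ten SNPs, before merging anything, and count those only if independently confirmed. Nearby sites share reads and can be miscalled together in a diploid, even at 75x. Normal coverage argues against deletion without proving homozygosity.

Ten comes from limited yeast evidence, so recalibrate it. In yeast, you would check that all four haploid spores of a tetrad carry the same allele. For asexual Daphnia, Sanger sequence candidates across a range of SNP counts, and choose the lowest count at and above which none prove heterozygous. Your filtered rate will miss some real short conversions.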